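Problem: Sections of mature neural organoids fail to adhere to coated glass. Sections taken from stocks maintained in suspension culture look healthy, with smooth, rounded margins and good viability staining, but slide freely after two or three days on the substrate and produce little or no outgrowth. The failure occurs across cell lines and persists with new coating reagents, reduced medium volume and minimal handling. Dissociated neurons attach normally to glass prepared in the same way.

The most likely cause is the time spent in suspension after cutting, since even a few days can stop sections attaching to glass. A fresh section exposes cells and severed processes, and this face may heal into a smooth surface that adheres poorly, although that explanation is unconfirmed. The rounded margins fit it, while good viability and normal attachment of dissociated neurons argue against dead tissue or faulty coating.

The remedy is to plate sections after only 1 to 3 hours of recovery. Keep stocks as whole organoids, and cut at 200 to 300 µm on the day of use. Accept some core necrosis instead of slicing ahead to prevent it, because the dead centre tends to drop out and leave a viable ring that attaches and sprouts. Existing sections may be rescued by trimming or bisecting them with a sterile blade and placing the new face against the glass, but this is unproven, so keep whole organoids in reserve. Use barely enough medium to cover the tissue overnight in a well humidified dish, top up gently, and begin half changes after two to three days.

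To confirm the cause, plate stored sections, recut stored sections and fresh sections side by side, about six of each from one batch. Score attachment by gentle tilting at 48 to 72 hours and outgrowth at one week. If fresh sections attach and stored ones do not, the delay is responsible. Attachment of the recut group too points to surface healing.

If fresh sections also fail, the next suspect is poor physical contact, since curved or buoyant tissue can sit clear of a coating that suits single cells. Remove any agarose or residual embedding matrix, and hold the section down with a slice anchor or a thin overlay of undiluted Matrigel, gelled for 20 to 30 minutes at 37°C. If sections attach but barely sprout, check that the rim is viable, and use healthy outer tissue or smaller or younger organoids.

For viral labelling, avoid holding sections by treating whole organoids from 48 hours before slicing, which reaches cells near the rim, or carry out the treatment after attachment. Where a holding period is unavoidable, test that delay on a few sections first and try recutting just before plating. Membrane inserts at the air-liquid interface are a good fallback when long-term survival matters more than growth on glass.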